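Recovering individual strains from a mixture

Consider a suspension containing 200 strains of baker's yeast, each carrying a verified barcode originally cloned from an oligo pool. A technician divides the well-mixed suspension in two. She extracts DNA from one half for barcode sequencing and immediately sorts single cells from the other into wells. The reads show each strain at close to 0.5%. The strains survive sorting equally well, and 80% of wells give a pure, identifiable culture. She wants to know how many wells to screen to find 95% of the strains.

Read counts predict recovery when they describe the population being sampled. They can mislead when an oligo pool is sequenced first and then ligated, transformed and plated, because those steps may leave some members too rare for any practical amount of picking. Here, all cloning was finished before the measurement. The sequenced cells and the sorted cells came from one suspension at one time, so the standard calculation can be used as it stands.

First, take each strain's frequency p from the reads. In this example, p is about 0.005.

Second, allow for wasted wells. The usable fraction u is 0.8. The barcodes are already verified, so no allowance for synthesis errors is needed. The chance that one well supplies a particular strain is u·p, or 0.004.

Third, find the chance of seeing that strain at least once. It is missed in all N wells with probability (1 − u·p)^N, and so is found with probability 1 − (1 − u·p)^N. Averaging this quantity over the 200 strains gives the expected fraction recovered. Since their frequencies are nearly identical, one value serves for all.

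Fourth, solve for the target. Setting 1 − 0.996^N equal to 0.95 gives N = ln(0.05)/ln(0.996), or about 750 wells. Eight 96-well plates provide 768 wells and should yield about 191 strains. This is an average, and an actual screen may find a few more or fewer.

Finally, screen the plates in turn and keep a running count of distinct strains. New strains will appear quickly at first and more slowly as duplicates accumulate, just as the formula predicts. The technician should plan on eight plates, stop when she reaches 190 strains, and screen another plate or two if chance leaves her slightly short.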